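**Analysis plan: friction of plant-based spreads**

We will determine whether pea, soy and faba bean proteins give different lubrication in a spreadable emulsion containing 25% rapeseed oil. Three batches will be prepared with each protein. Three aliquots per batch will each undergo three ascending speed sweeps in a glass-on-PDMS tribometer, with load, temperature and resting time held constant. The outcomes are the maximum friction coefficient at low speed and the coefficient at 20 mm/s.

Primary curves and comparisons will use only sweep one of each fresh aliquot, averaged within and then across batches, with between-batch standard deviations. Subsequent sweeps may run on oil released by sliding, so including them could understate friction by a different amount for each protein.

The second and third sweeps will each be averaged on their own as evidence of shear stability, alongside each aliquot's relative peak decline, (first − third)/first. Since this breakdown is inferred largely from model dairy spreads, we will image droplets in tested and untested material.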